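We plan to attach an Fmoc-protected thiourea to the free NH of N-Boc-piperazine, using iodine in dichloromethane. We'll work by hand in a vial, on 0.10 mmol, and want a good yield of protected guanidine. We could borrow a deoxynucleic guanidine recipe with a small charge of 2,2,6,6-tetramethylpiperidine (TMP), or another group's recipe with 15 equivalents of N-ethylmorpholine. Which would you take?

The sulfur that precipitates can clog a synthesizer, but that needn't concern you in a vial.

I would ask whether either recipe gives your substrate a rival. When two species need the same scarce thing, one gains at the other's cost. With some RNA polymerases, for example, supplying an additional nucleotide stops a badly seated primer from working, probably because they contend for one site.

Here the scarce thing is the carbodiimide. TMP is a secondary amine, like your piperazine, so even a small charge could divert some and make your substrate seem sluggish.

Take the second recipe. In morpholino couplings, TMP's hindrance fails to prevent attack, and its adducts dominate the side products. N-ethylmorpholine cannot form a stable one, and in large excess it lifts the yield with Fmoc intact. Piperazine is an extrapolation, so pilot it first. Combine 1.1 equivalents of amine, 1.2 of iodine and your 15 of base, then add the thiourea. Check for a neutral mass of thiourea + amine − 33.99 Da before scaling up.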